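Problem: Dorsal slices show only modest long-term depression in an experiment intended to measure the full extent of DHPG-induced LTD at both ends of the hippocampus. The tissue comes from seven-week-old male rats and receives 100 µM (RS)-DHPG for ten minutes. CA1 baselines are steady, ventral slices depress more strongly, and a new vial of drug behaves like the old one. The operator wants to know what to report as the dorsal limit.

Likely cause: The concentration is too low to reveal a limit. Half-maximal LTD needs approximately 120 µM dorsally and 70 µM ventrally, so healthy dorsal slices may have at least as much depression still in reserve.

Remedy: Move to 1 mM, since 200 µM will still fall short. Dissolve about 3.7 mg freshly in 20 ml of saline and check the pH. Ideally, run vehicle, 10, 30, 100, 300 and 1,000 µM in separate, identically cut slices, and include 3 mM at the dorsal end.

Analysis: Obtain gradients of EPSP slope against fibre volley amplitude at baseline and 40 minutes into washout. LTD is the percentage drop in gradient. Fit LTD = maximum × C^h / (EC50^h + C^h) to concentration C without fixing h, and compare regional maxima and EC50 values separately using extra sum-of-squares F tests.

Verification: These concentrations rest on sparse evidence. Report a limit only when the final two concentrations agree and the plateau is well defined. Check for nonspecific depression by confirming stable volleys and prevention by combined mGlu1 and mGlu5 blockade.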